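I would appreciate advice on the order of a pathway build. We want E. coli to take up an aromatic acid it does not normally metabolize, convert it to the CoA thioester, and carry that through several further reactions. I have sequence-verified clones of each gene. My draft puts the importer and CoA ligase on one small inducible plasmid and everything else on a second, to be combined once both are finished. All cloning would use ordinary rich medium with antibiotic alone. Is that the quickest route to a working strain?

You will probably finish sooner if the small plasmid also carries an enzyme that consumes the thioester.

Withholding inducer and acid does not guarantee an idle pathway. Promoters have basal activity, and rich medium may contain traces of acids your ligase accepts. If nothing breaks down the product, each turnover removes CoA from a small pool. Cells with the correct plasmid may then fail to form colonies, even though each gene is harmless alone. I would proceed in this order.

1. Draw every plasmid, including temporary intermediates, and mark any that combines uptake and activation without a way to release CoA. Treat yeast extract as a possible substrate source. Your small plasmid gets a mark.

2. Pick a consumer that frees CoA or produces an easily hydrolyzed thioester. Your next pathway enzymes are the first choice, provided E. coli supplies their cosubstrates. A slow enzyme may do, since the unwanted flux is so low.

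3. Install it on the same plasmid before or during the step that brings importer and ligase together. This is the decisive change. You can leave another copy on the second plasmid.

4. Screen the larger construct normally. If you also attempt the two-gene version and repeatedly get defective inserts, redesign it instead of picking more colonies. Tighter repression and defined medium are sensible but untested fallbacks.

5. Verify both activities, because losing either one could also let a clone survive. Assay thioester formation. For uptake, compare growth against a transporter-free control over a range of acid concentrations, both induced and uninduced. Extra sensitivity to the acid supports uptake, and sensitivity without inducer points to leak.

Support for this approach is qualitative and comes only from benzoate, and CoA depletion has not been measured. Plating the two-gene assembly on both defined and rich media would help show whether the explanation fits your acid.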